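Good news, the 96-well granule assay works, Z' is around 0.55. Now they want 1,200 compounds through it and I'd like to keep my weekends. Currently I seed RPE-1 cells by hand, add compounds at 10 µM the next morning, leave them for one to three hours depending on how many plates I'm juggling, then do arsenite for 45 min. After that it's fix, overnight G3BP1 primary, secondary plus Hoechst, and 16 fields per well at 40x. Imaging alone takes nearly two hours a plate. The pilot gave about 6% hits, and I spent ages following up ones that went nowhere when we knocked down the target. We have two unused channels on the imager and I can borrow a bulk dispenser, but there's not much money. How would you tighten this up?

Cut the imaging first. Try four fields at 20x, aiming for at least 300 cells per well, which should take around 30 minutes a plate. Reimage a pilot plate to confirm Z' holds.

Next, fix compound exposure at one hour, since a threefold range makes plates hard to compare. Stagger plates ten minutes apart and use the dispenser for seeding and, if its owner agrees, arsenite and fixative. With 80 compounds and 16 controls each, you need 15 plates, or three batches of five. Seed Monday, treat and fix Tuesday, then finish staining and image Wednesday.

Your dead ends probably include toxic compounds, translation inhibitors and off-target effects at 10 µM. Some transcription and kinase inhibitors, such as actinomycin D and C16, can also suppress granules while moving nuclear RNA-binding proteins like HuR into the cytoplasm, where they may keep mRNA soluble. Filter on Hoechst cell counts and nuclear shape, then use the spare channels for HuR to flag a lowered nuclear to cytoplasmic ratio and phospho-eIF2α to separate upstream signaling effects from downstream ones. The HuR link is correlative and may differ in RPE-1, so use it to rank hits without discarding them. Validate both stains on one plate that includes your failed pilot hits, and put DMSO with and without arsenite, plus cycloheximide with arsenite, on every plate.

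At 6%, expect about 70 hits. Retest them in duplicate with eIF3b to confirm granule loss, then run dose responses, a second stress such as thapsigargin, and puromycin incorporation without stress to catch elongation blockers. Reserve knockdowns for targets supported by two structurally unrelated compounds, ideally at doses that leave HuR nuclear, since annotations alone are weak evidence. That rule may save you the most weekends.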